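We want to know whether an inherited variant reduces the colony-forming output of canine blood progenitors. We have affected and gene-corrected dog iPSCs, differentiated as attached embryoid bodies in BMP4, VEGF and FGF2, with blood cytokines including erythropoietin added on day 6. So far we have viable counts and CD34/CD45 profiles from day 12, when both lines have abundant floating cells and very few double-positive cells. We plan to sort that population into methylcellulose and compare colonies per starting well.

Let N(t) be viable cells per well on day t, and f(t) their CD34+CD45+ fraction. The available progenitors are P(t) = N(t) × f(t). If c(t) is colonies per sorted cell plated, potential colony output is P(t) × c(t).

P rises through emergence and division, and falls through differentiation and death. Floating cell counts also include descendants, so they can keep climbing while P approaches zero.

In this dog system, emergence is already under way at the cytokine switch. Double-positive cells are most evident on days 6–7 and can be absent by day 9, after which erythroid cells take over. Day 12 therefore compares two values near zero, whatever the variant does.

It follows that you should sort around day 7. Measure P daily on days 5–9 in both lines, including attached and floating cells, because the timing is poorly tested across lines and a delay could mimic a deficit. Sort each line at its peak, score colonies 14 days later, and compare P × c across independent differentiations. Any conclusion concerns primitive-like progenitors, since these markers do not establish definitive stem cell identity.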